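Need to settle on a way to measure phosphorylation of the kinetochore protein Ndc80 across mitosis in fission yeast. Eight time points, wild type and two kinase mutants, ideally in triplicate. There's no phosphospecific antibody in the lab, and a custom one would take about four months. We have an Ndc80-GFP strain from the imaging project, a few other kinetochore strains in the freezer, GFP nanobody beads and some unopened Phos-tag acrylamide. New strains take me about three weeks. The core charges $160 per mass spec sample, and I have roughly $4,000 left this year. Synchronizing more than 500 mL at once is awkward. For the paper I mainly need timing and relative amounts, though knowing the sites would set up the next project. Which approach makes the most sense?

I'd use Phos-tag Western blots of Ndc80-GFP for the time course, then a small mass spec experiment for the sites. Your full design is 72 samples, which would cost $11,520 at the core, whereas blots give timing and fraction shifted from small cultures.

1. Start any crosses now to combine Ndc80-GFP, the kinase mutations and cdc25-22. Arrest for about four hours at 36°C, release at 25°C, and sample every 10 minutes. If the kinase alleles are temperature sensitive, consider lactose gradient synchronization instead.

2. Meanwhile, pilot the gel with your existing strain, ideally enriched for mitotic cells. Stop 10 to 20 mL of culture with cold TCA, bead beat, and resuspend in EDTA-free sample buffer.

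3. Try 6% acrylamide with 25 and 50 µM Phos-tag and twice that concentration of MnCl2, since the fusion is about 100 kDa. Wash the gel three times for 10 minutes in transfer buffer with 10 mM EDTA, then once without, or it will transfer poorly. Wet transfer and probe for GFP.

4. Confirm that the shifts collapse when you treat bead-bound Ndc80-GFP with lambda phosphatase, and persist when inhibitors are included.

5. Run the triplicates from about 200 mL each, quantifying shifted signal as a fraction of total Ndc80 per lane. Score spindles and septation too, so that a mitotic delay isn't mistaken for altered phosphorylation.

6. For sites, purify Ndc80-GFP from 500 mL at the peak time, with phosphatase inhibitors, pooling frozen pellets if needed. One pilot plus three strains in triplicate costs $1,600. Ask about an alternative protease, because trypsin can cut the basic N-terminal tail into peptides too short to identify.

Ndc80 may tolerate GFP well, but a tag can reduce a protein's modification even in healthy cells. If your freezer has GFP-tagged Nuf2, Spc24 or Spc25, run the mass spec pilot early and add untagged Ndc80 pulled down through that partner ($160). If it carries clearly more phosphorylation per unit Ndc80, purify that way for both sites and timing, using silver-stained Phos-tag gels if the bands resolve.

If the shifts resolve poorly, try zinc Phos-tag in a neutral Bis-Tris gel, then a smaller tag, which needs the same check. If there is still no shift, spend the budget instead on targeted mass spec of two time points in all three strains in triplicate, which costs $2,880. A custom antibody makes more sense once you know which site matters.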